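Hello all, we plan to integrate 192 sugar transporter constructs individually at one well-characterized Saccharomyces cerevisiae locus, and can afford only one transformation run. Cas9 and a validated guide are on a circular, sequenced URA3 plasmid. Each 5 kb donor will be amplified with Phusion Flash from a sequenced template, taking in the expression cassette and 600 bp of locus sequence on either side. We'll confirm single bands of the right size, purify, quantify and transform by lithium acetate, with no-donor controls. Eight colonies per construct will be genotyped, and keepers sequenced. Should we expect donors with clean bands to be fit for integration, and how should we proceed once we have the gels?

Let's start with what a clean band can hide, which is mainly point mutations. Taking a rough Phusion error rate of one per million bases per doubling, 5 kb and twenty doublings give us about 0.1 errors per molecule. Around nine in ten donors should therefore be error-free. The templates are sequenced, separate colonies will mostly carry independent donor molecules, and we sequence the keepers, so an occasional mutant just sends us to a sibling colony.

Next we ask whether enough colonies will have the insert. Arms of 600 bp are generous for yeast, even with a cassette this size, and slightly incomplete ends would leave plenty of homology. A circular URA3 plasmid can give colonies without integration, but a validated guide kills most cells that fail to repair from the donor, and our no-donor controls will show the escape rate. Even if only half the colonies were correct, eight picks would miss once in 256 constructs, or about once across our set.

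What else comes along with the band? Purification removes polymerase, salts and most primer, and quantification catches weak yields. Residual template is scarce beside the product and carries the same intended sequence. A few transporters may burden the cells, but further donor cleanup would not change that.

With only one run, we care most about a fault shared by all 192. Cas9 cutting the donors or the repaired locus would be one, but that requires an intact target and PAM to remain in an arm. Arms placed on either side of the cut split or remove that target, as is normal at an established integration site, and nothing here suggests a departure from that design.

The risk that clean, correctly sized donors prove unfit is low. Once we have the gels, we repeat any failed PCRs, then purify, quantify and transform as planned.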